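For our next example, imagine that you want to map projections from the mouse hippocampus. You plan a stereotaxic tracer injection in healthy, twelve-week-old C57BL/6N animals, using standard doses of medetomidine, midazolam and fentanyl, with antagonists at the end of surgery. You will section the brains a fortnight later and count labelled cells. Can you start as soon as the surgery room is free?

Now, you may remember that this combination can kill an animal that seems to have recovered. That happens in mouse pups treated before 48 hours of age. Newborns wake up and are dead 12-24 hours later, which is why we hold pups until 48-72 hours. But look at the age here. These mice are twelve weeks old, long past that vulnerable period, and the combination is a routine, appropriate anaesthetic for healthy adults. So take the first free slot, use the standard doses, reverse as usual, and give your normal pain relief and postoperative care.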